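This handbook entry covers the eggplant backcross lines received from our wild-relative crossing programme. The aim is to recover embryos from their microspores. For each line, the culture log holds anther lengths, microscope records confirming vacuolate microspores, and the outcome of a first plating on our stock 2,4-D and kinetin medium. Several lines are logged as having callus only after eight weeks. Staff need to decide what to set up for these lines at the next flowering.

1. Test a second induction medium before enlarging or ending the work. The stock medium drives some genotypes to callus even when staging is correct, so extra anthers seldom help.
2. Make up half-strength MS with vitamins (2.2 g/L), 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Follow the whole auxin-free recipe, because its benefit cannot be assigned to one ingredient.
3. Hold staged buds at 4 °C for 24 hours and surface-sterilise them. Plate three sets of 15 anthers per line on each medium, concave side down. The comparison matters because support for the alternative comes from a single family.
4. Give both sets eight days in darkness at 35 °C, then 25 °C with 16 hours of diffuse light, so that only the medium differs. After induction, transfer to R medium every 15 days.
5. Record embryos and callus in separate columns from week one, since a combined score hides the difference. Responsive lines can reach cotyledonary embryos in a month.
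6. Adopt whichever medium gives more normal embryos per anther, and verify the regenerants by flow cytometry and donor-heterozygous markers, because somatic tissue can also grow.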